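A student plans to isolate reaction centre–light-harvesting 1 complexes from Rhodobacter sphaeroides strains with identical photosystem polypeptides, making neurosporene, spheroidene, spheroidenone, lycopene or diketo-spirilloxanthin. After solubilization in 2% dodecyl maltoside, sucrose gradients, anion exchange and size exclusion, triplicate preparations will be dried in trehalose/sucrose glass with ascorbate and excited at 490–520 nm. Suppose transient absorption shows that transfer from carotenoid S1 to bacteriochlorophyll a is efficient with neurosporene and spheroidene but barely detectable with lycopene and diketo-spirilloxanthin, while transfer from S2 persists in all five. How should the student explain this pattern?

I would start with the energy levels. Conjugation increases from 9 double bonds in neurosporene to 10 in spheroidene, 11 in lycopene and 13 plus carbonyls in diketo-spirilloxanthin. Their S1 energies are roughly 14,400, 13,400, 12,500 and 11,000 cm⁻¹, against 11,400 for B875 Qy, while intrinsic S1 lifetimes shrink from roughly 20 ps to 1 ps.

Could altered packing mimic this? Carotenoids can affect assembly and dimerization, but nearly abolishing S1 transfer would take a large coupling loss. Identical polypeptides and persistent S2 transfer, which requires close neighbours, make that unlikely.

Could handling do it? Dodecyl maltoside and exchange salts can strip lipids and quinones, but the gradients and sizing remove free pigment and fragments. Ascorbate reduces the oxidized special pair without reducing carotenoid ketones. Drying in sugar restricts motion while generally preserving pigment sites, and 490–520 nm light reaches S2 in all five. None should selectively disable the longer carotenoids.

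The student should therefore attribute the pattern to conjugation length. As S1 falls, its emission overlaps Qy poorly, and faster internal conversion outcompetes transfer. Lycopene need not lie below Qy for this to happen. S2 stays high enough to transfer to Qx in all five, quickly enough to compete with its roughly 100–200 fs decay.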